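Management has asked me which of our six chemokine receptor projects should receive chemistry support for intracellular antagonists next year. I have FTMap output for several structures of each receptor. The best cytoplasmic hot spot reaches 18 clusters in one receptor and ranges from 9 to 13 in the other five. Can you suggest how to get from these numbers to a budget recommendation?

The customary filter of 16 clusters would eliminate five projects, but it was established for soluble proteins and rejects GPCR allosteric pockets that bind potent compounds at counts like yours.

Ask instead where the cytoplasmic pocket stands within each structure. Keep a project eligible if that pocket makes the top three in FTMap or FTSite in any structure. For near misses, combine the counts of hot spots within about 5 Å in that cavity, then reorder. Eligibility doesn't prove druggability, so budget for binding assays before committing chemists.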